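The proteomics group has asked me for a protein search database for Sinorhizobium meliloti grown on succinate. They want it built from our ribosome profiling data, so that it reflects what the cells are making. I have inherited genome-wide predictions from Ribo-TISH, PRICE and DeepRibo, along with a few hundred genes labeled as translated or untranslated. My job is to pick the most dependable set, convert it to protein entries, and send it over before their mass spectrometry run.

An in-frame fragment of a gene ends at the same stop codon as the complete gene, however little of it remains. Ribo-TISH and PRICE often produce such fragments in bacteria. If I choose a caller by counting shared stops, I could deliver a database full of protein tails, and peptides from the missing portions would have nothing to match. Accepting any overlap is no safer, since it can overstate recovery by about an order of magnitude.

So I need to score length before I export anything.

1. For each caller, I'll run `bedtools intersect -u -s -f 0.7 -r -a positive_cds.bed -b predicted_cds.bed | wc -l` and divide by the number of translated genes. A gene earns one count if a single prediction on its strand overlaps at least 70% of each interval. This is the sensitivity I'll choose by.

2. I'll repeat that at `-f 0.01`, which asks whether anything was called there, and `-f 0.9`, which asks for nearly the right length. All three numbers will go in my handover note.

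3. Wherever the numbers diverge sharply, I'll browse the genes matched only loosely, to distinguish internal fragments from neighbors that spill over. Steady numbers would reassure me about protein lengths.

4. A wrong frame gives a wrong protein, so I'll also list the qualifying pairs, using `-wa -wb` in place of `-u` and dropping the line count. I'll keep pairs with identical stops and recount distinct genes.

5. I'll score the untranslated genes identically, taking the share left unmatched as specificity. Calls at unlabeled loci count neither for nor against a program.

Then I'll export the set that combines good recovery at 70% with acceptable specificity. That cutoff isn't a proven optimum, so I'll note whether my choice changes at 90%. I'll also warn the group that the exact N-termini remain unverified.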